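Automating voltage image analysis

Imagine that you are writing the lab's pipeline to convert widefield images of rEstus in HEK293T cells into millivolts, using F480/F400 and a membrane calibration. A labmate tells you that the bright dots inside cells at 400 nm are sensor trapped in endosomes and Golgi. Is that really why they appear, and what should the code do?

That explanation is possible but unproven, and autofluorescence is another candidate. These steps serve in either case.

1. Load both channels before segmenting, because the dots can be invisible at 480 nm.
2. Build a peripheral ring and delete segments overlapping dots, since including them lowers the ratio and overstates depolarization.
3. Apply that ring to both images, so that they describe identical membrane.
4. Subtract each channel's background before calculating F480/F400, because offsets distort the weak denominator.
5. Process calibration and experimental cells with the same code, so that their ratios are comparable.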